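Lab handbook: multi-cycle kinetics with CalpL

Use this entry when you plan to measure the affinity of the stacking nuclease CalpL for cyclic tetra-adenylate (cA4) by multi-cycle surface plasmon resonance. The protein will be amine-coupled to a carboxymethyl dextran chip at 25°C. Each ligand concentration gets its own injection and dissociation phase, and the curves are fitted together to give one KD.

1. Prepare surfaces of decreasing density, coupling CalpL at 1000, 500, 250, 125, 62.5 and 31.25 nM in pH 5 acetate after NHS/EDC activation. One crowded surface understates affinity about 50-fold, because neighbours assemble and cleave cA4, and product loss is fitted as dissociation. Giving each injection its own cycle does not alter that chemistry.
2. Apply 1 M ethanolamine, pH 8, for 7 min to quench the remaining reactive groups.
3. Verify by HPLC that your 2′F-cA4 resists cleavage, since it supplies the density-independent comparison.
4. Inject each ligand at eight concentrations, spaced threefold up to 189 nM, for 120 s at 30 μl/min. Record 600 s of dissociation, and regain baseline before the next cycle so that sites start empty.
5. Double-reference to remove bulk shifts and drift. Fit each surface separately with a 1:1 model, because pooling would hide the trend.
6. Plot KD against immobilised protein, adding sparser surfaces until cA4 reaches a plateau. Enter that plateau in the lab record as the affinity, along with the 2′F-cA4 result.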